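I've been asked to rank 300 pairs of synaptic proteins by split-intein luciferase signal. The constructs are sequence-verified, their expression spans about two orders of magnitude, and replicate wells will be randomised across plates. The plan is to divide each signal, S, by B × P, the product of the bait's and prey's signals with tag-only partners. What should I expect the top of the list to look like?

Most people would ask about edge effects, but randomised wells should keep those from consistently favouring any pair. I'm more interested in the fact that we'll see only a ratio, whose denominator varies enormously. If a reference behaves differently from what the correction assumes, its behaviour gets credited to the thing being measured.

I remember this from mouse ears exposed to ultraviolet light on one face. The shaded face looks like a perfect control, but its deeper skin loses pigment, for reasons unknown, so comparing faces overstates the gain on the exposed side.

My shaded face is B × P, although my assumption is that it tracks background proportionally. The ears can't tell me whether it does. What is known for this assay is that background can follow a log-log slope of about two-thirds, in which case division roughly halves a score for each tenfold rise in the product. I should expect faintly expressed non-binders near the top, abundant true partners pushed down, and little gain over raw signal.

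So I'll add about eighty unlikely pairings across the full range of B × P, bringing in non-synaptic partners, and run them with the candidates. Using those negatives alone, I'll fit log S = α + β·log(B × P), estimating my own slope. Each candidate's score will be its log S minus the value that line predicts.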